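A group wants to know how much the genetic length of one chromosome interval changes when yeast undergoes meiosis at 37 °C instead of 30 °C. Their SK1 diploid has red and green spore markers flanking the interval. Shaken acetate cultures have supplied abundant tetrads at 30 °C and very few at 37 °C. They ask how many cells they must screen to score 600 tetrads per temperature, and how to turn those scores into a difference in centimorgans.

Work backwards from the map distance. With parental ditypes PD, nonparental ditypes NPD and tetratypes T, the distance in centimorgans is 100 × (T/2 + 3 × NPD)/(PD + NPD + T). Only complete tetrads enter this formula.

A cell contributes only if it sporulates, with probability s, and its ascus holds four spores, with probability q. Obtaining 600 tetrads therefore takes about N = 600/(s × q) cells.

It is tempting to treat s as fixed by strain and temperature. Near the hot limit, however, it also depends heavily on culture method. For SK1 at 37 °C, expect under a tenth of cells to sporulate in liquid and most to do so on agar. At equal q, plates would cut N roughly tenfold or more. Cooling or pulsing the heat might also raise s, but the distance would no longer describe meiosis at 37 °C.

Finally, the difference between two distances isolates temperature only if the method is shared. Both conditions thus belong on plates.

1. Grow at least three colonies separately overnight in 5 mL YPD at 30 °C.
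2. Pellet gently for two minutes and resuspend in 450 µL sterile water.
3. Spread 150 µL per plate on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Incubate for ten days at each temperature.
5. Collect a quarter lawn in 1 mL water without digestion, and score within three days.
6. Count at least 200 cells twice. Tetrads divided by all cells gives s × q, and hence N. Measure this directly, because heat can lower q.
7. Dissect about 24 tetrads per condition to check viability.
8. Classify tetrads in which both colours segregate 2:2, since lost fluorescence mimics recombination. For each colony, subtract the 30 °C distance from the 37 °C distance.

The resulting difference applies to meioses that produced four spores.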